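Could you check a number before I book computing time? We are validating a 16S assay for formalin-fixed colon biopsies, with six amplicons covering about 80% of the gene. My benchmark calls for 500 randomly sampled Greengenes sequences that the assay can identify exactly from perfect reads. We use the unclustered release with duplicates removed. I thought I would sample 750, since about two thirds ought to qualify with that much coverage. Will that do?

Plan on about 1,560, because 750 will probably give you only around 300. Greengenes is packed with close relatives, and any one that matches across your sequenced bases disqualifies an entry. Six regions raise uniqueness from V4's roughly 20% to only about 40%.

Choose the smallest N with Np − 2.33√(Np(1−p)) ≥ 500, where p is the unique fraction. This gives 99% assurance if p is right. At 0.39 you need about 1,400. I used 0.35 because the usual estimate comes from a single panel, and your primers may do worse.

Better still, count p first. Decide how to handle ambiguous bases, then run your primers against the full database, tolerating about two mismatches each. Trim the products to the bases actually read, without primers. Group entries with identical results in all six regions, counting a missing product as a distinct result. Divide the number of amplified singletons by the total entries and recalculate N.

After sampling, judge uniqueness against all of Greengenes. Comparing your sample only with itself would hide most of the twins.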